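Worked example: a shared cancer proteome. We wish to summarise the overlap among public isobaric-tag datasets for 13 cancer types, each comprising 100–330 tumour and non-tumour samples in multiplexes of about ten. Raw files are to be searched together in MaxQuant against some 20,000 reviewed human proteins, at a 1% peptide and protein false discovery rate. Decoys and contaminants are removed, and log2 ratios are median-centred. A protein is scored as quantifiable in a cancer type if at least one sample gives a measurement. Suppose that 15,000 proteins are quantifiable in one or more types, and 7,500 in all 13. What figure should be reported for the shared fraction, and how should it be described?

The arithmetic is 7,500 divided by 15,000, or 50%. The denominator is the set of proteins quantified anywhere, since the 20,000 database entries include proteins never observed.

One concern is that each multiplex detects only part of the proteome, so a type with few batches could appear to lack proteins. Here each type has roughly 10 to 35 multiplexes, and one measurement suffices. As a rough illustration, a protein detected independently in 30% of batches would appear at least once in ten batches about 97% of the time. Batch number therefore matters mainly for proteins near the detection limit. Differences in fractionation and instruments do not cancel through joint searching or median-centring, and the shallowest dataset caps the intersection. This limits claims of biological absence, but leaves the observed overlap valid.

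False identifications would not cancel either, because they should enlarge the union more than the intersection. However, a joint 1% protein false discovery rate implies roughly 150 false entries. Removing all of them from the denominator alone gives 50.5%, which is immaterial.

The figure to report is 50%: "Of 15,000 proteins quantified in at least one cancer type, 7,500 were quantified in at least one sample in each of the 13 datasets." It describes shared detection at the depth achieved, across tumour and non-tumour samples together. It does not imply that these proteins are cancer-specific or equally abundant, or that the remainder are absent from particular cancers.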